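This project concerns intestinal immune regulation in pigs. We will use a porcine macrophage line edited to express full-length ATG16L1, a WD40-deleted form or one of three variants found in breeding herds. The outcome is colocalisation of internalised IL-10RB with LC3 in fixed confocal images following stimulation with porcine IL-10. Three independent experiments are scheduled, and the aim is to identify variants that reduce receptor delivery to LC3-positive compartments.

Double-positive vesicles accumulate in proportion to both how often receptor arrives and how long it stays. Because the stay is probably brief for IL-10RB, cytokine alone could leave all five genotypes at baseline.

The primary analysis will therefore use cells pretreated with bafilomycin A1 to slow clearance. We will start with 75–100 nM for one to two hours, followed by 50 ng/ml IL-10 plus drug for 30 minutes. The drug's inhibition of other WD40-dependent events is no reason to omit it, as it uncovers WD40-dependent IL-10RB overlap in engineered cells.

Transfer to pig macrophages is uncertain. A pilot on the full-length and deleted lines will fix the shortest exposure giving clear separation, and without separation no variants will be ranked.

The endpoint will be each cell's proportion of receptor vesicles bearing LC3, with vesicle totals tabulated alongside. Drug-only wells and channel offsets will gauge incidental overlap. Within each experiment, variants will be scaled as (variant − deletion)/(full-length − deletion). We will draw no conclusion about which membrane is lipidated.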